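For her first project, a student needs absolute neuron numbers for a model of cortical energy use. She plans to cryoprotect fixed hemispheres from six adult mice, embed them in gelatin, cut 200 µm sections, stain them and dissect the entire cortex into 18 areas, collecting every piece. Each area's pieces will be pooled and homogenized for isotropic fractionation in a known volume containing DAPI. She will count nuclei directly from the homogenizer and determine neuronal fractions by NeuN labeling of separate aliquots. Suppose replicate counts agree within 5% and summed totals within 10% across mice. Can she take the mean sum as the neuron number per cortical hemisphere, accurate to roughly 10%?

I need to separate precision from accuracy here. Agreement within 5% shows that she samples each suspension reproducibly, and agreement within 10% across mice shows that the animals and processing are consistent. If every hemisphere lost a quarter of its nuclei, both could still hold. So I need to ask where a shared bias could enter.

Collecting every piece removes sampling error, and misplaced boundaries between the 18 areas cancel in the sum. Shrinkage does not change a total count. Counting directly from the homogenizer avoids losses in transfers and centrifugation, while washing the NeuN aliquots matters only if it changes the neuronal fraction. Sectioning does damage nuclei, but with diameters near 10 µm and cuts every 200 µm, only about 5% are intersected. That uses some of her error allowance without exceeding it.

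I am less comfortable with the recovery itself. Isotropic fractionation assumes that essentially every nucleus is released intact and evenly suspended. Her tissue will have been cryoprotected, embedded, sectioned and stained before grinding. Residual gelatin, especially if fixed, could trap nuclei in fragments, while the extra grinding needed to disperse it could break them. The same processing could weaken NeuN labeling and lower the neuronal fraction. These effects would mostly cause undercounting and would recur in every mouse. I cannot estimate their size from the information given, and nothing in her design measures it.

The opposite hemispheres offer a direct comparison, provided they are available. She could dissect their cortices whole, using the same outer boundaries, and fractionate them without embedding, sectioning or staining. Alternating sides and comparing both total nuclei and neuronal fractions would reveal a processing loss and show where it arose.

I would not accept the mean sum as accurate to 10% on repeatability alone, because a consistent undercount could pass straight into her energy model. She should run the paired comparison first and, if the sectioned totals fall short, use the intact cortices for the absolute number.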